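Dear colleague,

Synthetic chemists naturally expect hydrochloric acid to remove a protecting group and leave an aromatic bromine alone. On very electron-rich rings, though, bromination is probably reversible, and some product emerges with hydrogen or chlorine in that position. Proton NMR can overlook the chloride.

Protein chemists put similar faith in warm SDS detergent. It can clump a membrane protein into a sharp band that they mistake for a sugar-modified form. By quite different routes, both end up examining something their own procedure made. I thought of them when I read your proposal.

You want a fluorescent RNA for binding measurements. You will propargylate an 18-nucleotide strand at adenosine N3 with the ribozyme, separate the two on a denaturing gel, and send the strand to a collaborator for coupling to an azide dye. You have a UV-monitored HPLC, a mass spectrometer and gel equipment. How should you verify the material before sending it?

Between making your molecule and identifying it lies a step presumed harmless, and a susceptible group can react there unnoticed. Your alkylated adenine is such a group, and the purification is your acid or detergent. Search only for the intended adduct and you will think the labelling failed.

Those chemists must change their conditions, but you needn't, because your alkyne survives. Expect +38 Da in crude RNA and +28 Da after the gel. The ring apparently opens to a +56 formamide and then sheds its formyl group, a conversion that methyl and allyl adducts undergo only partly. Avoid judging a digest at 260 nm, where the resulting aminoimidazole can hide under guanosine. Take masses of unmodified, crude and purified strands, and send the +28 material once a trial click with biotin azide gives a gel shift.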